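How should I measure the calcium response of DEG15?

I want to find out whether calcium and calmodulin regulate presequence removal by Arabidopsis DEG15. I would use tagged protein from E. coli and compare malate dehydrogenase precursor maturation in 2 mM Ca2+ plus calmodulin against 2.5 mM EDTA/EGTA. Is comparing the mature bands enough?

No, because any difference might reflect nonspecific proteolysis. According to the literature, an unrelated protease also matures that precursor, while bacterially produced DEG15 fails on thiolase and citrate synthase precursors.

Put all three through both conditions, controlling with buffer alone and inactive DEG15. Should the extra two resist cleavage, check them with non-denatured cotyledon extracts. Their resistance says something about your enzyme only if wild-type extract matures them and deg15 extract doesn't. Study regulation with a batch that processes all three in either condition, with no product in the negative controls.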